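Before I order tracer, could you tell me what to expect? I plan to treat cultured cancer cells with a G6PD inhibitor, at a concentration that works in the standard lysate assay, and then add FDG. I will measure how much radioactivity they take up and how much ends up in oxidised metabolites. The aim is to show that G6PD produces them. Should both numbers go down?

Those numbers arise from transport, phosphorylation, oxidation and product removal together, while the lysate assay measures only glucose-6-phosphate oxidation. They can move in opposite directions. In HT29 cells, DHEA and G6PDi-1 push both uptake and the oxidised share upward. Without drugs, that share falls after G6PD knockdown and hardly responds to H6PD knockdown.

Experience differs from lab to lab, so spend your first tracer delivery comparing inhibitor with vehicle in your intact cells. Then knock down each enzyme individually, confirm the protein loss, and base your claim on those cultures versus non-targeting controls.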